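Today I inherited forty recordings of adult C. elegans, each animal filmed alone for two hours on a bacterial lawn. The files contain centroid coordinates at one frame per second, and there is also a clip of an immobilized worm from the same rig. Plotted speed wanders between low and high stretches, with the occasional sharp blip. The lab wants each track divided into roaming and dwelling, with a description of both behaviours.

Those blips will decide how I model this. A hidden Markov model suits sustained states, but Gaussian emissions treat a frame that fits neither state as overwhelming evidence for whichever is less wrong. With means of 1 and 2 and unit scale, a value of 10 favours the second about 5,000-fold. Student's t with five degrees of freedom makes that about twofold. Taking logs won't reliably remove such frames, so I need the heavy tails to keep bouts whole.

I'll skip turning angle, since it is erratic in slow worms and mostly records reversals. Instead I'll set r = 1 when successive velocities have a negative dot product. Acceleration will be |v₂−v₁|/Δt, or |v₂+v₁|/Δt when r = 1. It earns its place because it tracks speed during dwelling but hardly does during roaming. Speed and acceleration each get transformed by asinh(value/noise), with noise taken from the immobilized worm.

For that pair x, my emission is proportional to pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), where p is the state's reversal probability, q = (x−μ)ᵀS⁻¹(x−μ), and S = 0.6C for covariance C.

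I'll fit one state, duplicate it and nudge the speeds apart. Then I'll alternate forward-backward with posterior-weighted updates of p, μ and C. Throughout, C stays pooled across states and the switching probability stays at Δt/τ, with τ = 86,400 s. Both constraints limit what a single frame can do. That τ sets an evidence threshold and still allows minute-long bouts. Only after convergence will I run one free pass for separate covariances and transition rates.

Before handing anything over, I'll shuffle the frames and refit, expecting one state to dominate. I'll also vary τ and report how durations move, and fit worms individually to see whether their states agree. The evidence for Gaussian fragmentation is qualitative and from one setup, so I'll inspect both versions against our videos.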